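Fluorescence assays are meant to measure how much two vesicle populations fuse. I've been reading that the signal can be strong or weak depending on which population carries which probes, possibly because dyes transfer without fusion. Replicates miss this, since each repeats the same arrangement. A setup choice has to be varied before its influence shows.

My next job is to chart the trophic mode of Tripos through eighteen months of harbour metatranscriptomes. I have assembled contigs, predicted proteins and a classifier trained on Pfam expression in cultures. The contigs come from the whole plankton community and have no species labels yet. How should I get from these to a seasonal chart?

Labelling the contigs requires a reference, which will be my equivalent of the probe arrangement. Varying cutoffs or read depth within it would just give me more replicates. I could chart a false switch, or miss a real one.

The database can reverse a Tripos call, probably because transcripts without a close match drop out and seem unexpressed. So I'll bin separately against EukProt and PhyloDB, starting both at the same, unvalidated, 90% identity cutoff. I'll classify profiles that meet my model's completeness rule and plot the calls side by side. I'll then sum each bin's expression by KEGG pathway, and report a predicted shift only where both charts show it and photosynthetic and digestive expression fit.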